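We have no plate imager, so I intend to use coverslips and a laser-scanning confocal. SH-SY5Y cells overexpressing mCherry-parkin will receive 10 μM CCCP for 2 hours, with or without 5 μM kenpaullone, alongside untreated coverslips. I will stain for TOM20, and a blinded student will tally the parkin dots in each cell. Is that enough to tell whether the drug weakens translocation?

The dots form as parkin leaves the cytosol for depolarized mitochondria, and in this line it can end up in only one or two large masses. A tally registers that switch but can overlook partial inhibition, presumably because the masses persist in a smaller, paler form. Brightness and area do reveal kenpaullone's effect, so give your student those to measure.

Acquire unsaturated images at fixed laser power, gain and pinhole. In Fiji, outline each cell and threshold its dots by one rule, leaving the upper size limit high enough for the biggest masses. Add up the dot areas within the cell. Then divide the mean mCherry signal inside the dots by the mean in the rest of that cell's cytoplasm. A cell lacking dots has an area of zero and no ratio, so note the share of such cells on each coverslip.

Examine TOM20 too, since a change in mitochondrial clustering could move both numbers independently of recruitment. Keep the blinding, and base the drug comparison on the intensity ratio and summed area.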